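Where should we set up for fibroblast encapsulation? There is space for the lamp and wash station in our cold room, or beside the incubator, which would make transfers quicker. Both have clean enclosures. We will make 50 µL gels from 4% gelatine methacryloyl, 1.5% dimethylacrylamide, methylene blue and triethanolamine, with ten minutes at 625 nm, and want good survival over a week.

Think about what will still be inside the gels when you carry them off. A short reaction can build a solid while leaving most of a toxic precursor dissolved within it. The cells' fate then depends on the conditions until that precursor escapes. Yours is dimethylacrylamide, and a fast trip to the incubator just warms cells that are still steeped in it. With a room-temperature cure you could lose half or more.

Choose the cold room. This monomer is much gentler at 4 °C, probably because uptake slows, although the evidence comes from one fibroblast line. Chill the moulds and medium, cure there at about 44 mW/cm², and stay for two ten-minute washes of 3 mL per gel. Go to the incubator only after replacing the last wash.

Cold also slows curing and sets gelatine physically, so make sure a blank gel holds together for an hour at 37 °C. It can raise final stiffness in some formulations too, so put the pre-cure chill on a timer and test the gels mechanically.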